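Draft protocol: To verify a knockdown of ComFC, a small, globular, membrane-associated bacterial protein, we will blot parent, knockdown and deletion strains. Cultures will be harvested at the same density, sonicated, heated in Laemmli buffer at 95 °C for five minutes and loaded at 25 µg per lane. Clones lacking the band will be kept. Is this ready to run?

Comments: Antibody specificity is the obvious concern, but your deletion lane covers it. I am less comfortable that every sample passes through a temperature chosen by habit. Such steps can remove a delicate component while the sturdy controls look normal. Frozen spores of a worm parasite, probably weakened in storage, can still infect their usual host yet fail in a barely susceptible one.

Your marginal signal is native ComFC, and losing it would make a poor knockdown look complete. Boiling can erase this band even though the protein is small and globular, while a loading control survives. The evidence is thin and the mechanism unproven, so test it on the first blot.

1. Sonicate on ice with protease inhibitors, add reducing Laemmli buffer and divide each extract.
2. Leave half at room temperature for 10–15 minutes, and heat half as drafted.
3. Promptly run equal amounts on one gel.
4. Score clones using whichever treatment gives the stronger parental band that is absent from the deletion strain.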